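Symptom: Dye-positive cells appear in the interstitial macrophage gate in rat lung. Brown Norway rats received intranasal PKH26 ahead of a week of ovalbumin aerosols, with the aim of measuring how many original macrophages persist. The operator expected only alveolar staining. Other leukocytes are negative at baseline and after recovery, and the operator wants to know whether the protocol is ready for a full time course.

Interpretation: Interstitial signal alone is no reason to reject the protocol. Intranasal dye can label cells in both gates. Measure each starting fraction, and check whether alveolar cells contaminate the interstitial gate.

Remaining risk: Specificity during the aerosol week is untested. Dendritic cells can become briefly positive during challenge and pass as persisting macrophages, even with negative monocytes and granulocytes. This evidence comes from one mouse model, so measure it in your rats.

Action: Collect three or four labeled, challenged animals about a day after the first aerosol and another group near the last, aiming for the greatest macrophage turnover. Run labeled saline controls, and set positivity using a challenged rat without dye. Define dendritic cells with markers validated for rats before opening the dye channel. For every population, report positive counts and positive cells divided by total cells.

Decision: Continue if non-macrophages remain near control levels across the challenges. Otherwise, tighten dendritic cell exclusion, recalculate persistence and seek evidence of residency beyond the dye.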